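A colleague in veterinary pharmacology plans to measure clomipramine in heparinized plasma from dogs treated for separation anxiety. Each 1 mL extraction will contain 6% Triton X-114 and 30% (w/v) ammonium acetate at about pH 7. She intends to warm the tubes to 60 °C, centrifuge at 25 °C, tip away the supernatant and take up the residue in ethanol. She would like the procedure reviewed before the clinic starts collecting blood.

Most people would begin as she does, with plenty of salt and a quick pour. In human EDTA plasma under these conditions, however, 20–30% ammonium acetate can give three layers, with the surfactant in the middle. Salt makes water denser, and liquid that is salty enough sinks below the extract. Pouring leaves it in the tube, where each 10 µL adds about a tenth to an extract of roughly 100 µL.

Will heparinized dog plasma do the same? My guess is that it can, so she should find the extract before discarding anything. She also has little reason to start so high. For antidepressants in human plasma near neutral pH, 30% salt recovers less than 10%, and 20% only about a tenth more. Using 10% gives two layers, and raising the pH to about 10 then improves recovery by around a third.

I suggest this pilot with spiked dog plasma:

1. Mix 250 µL plasma, 50 µL internal standard, 300 µL of 20% Triton X-114, 400 µL of 25% ammonia and 100 mg ammonium acetate.
2. Vortex for 5 minutes and heat at 60 °C for 20 minutes.
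3. Centrifuge at 10,000 g for 5 minutes at 25 °C.
4. Count the layers and identify the viscous one.
5. If it is the lower of two, decant and add 500 µL ethanol to it.

Should she need more salt, she must repeat the inspection at that level. Could a tube with the extract in the middle still be used? I think so, and would start by decanting the top layer and drawing out the bottom one with a microsyringe before adding ethanol. Retained volume, recovery and matrix effect, compared with decanting alone and with a 10% tube, will show what that gains.

My recommendation is to pilot the alkaline 10% mixture and decant once she has seen the surfactant at the bottom.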